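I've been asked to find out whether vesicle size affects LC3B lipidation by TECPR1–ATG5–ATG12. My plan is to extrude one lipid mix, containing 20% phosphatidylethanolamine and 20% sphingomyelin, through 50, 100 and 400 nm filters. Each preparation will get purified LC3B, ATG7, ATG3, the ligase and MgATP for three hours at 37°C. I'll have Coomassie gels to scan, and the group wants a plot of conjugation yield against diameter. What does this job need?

My first thought is to scan the fast band in each whole reaction, but that would overstate the yields. With ATG7 and ATP present, some LC3B becomes a soluble species that runs where LC3B-II does. It needs no membranes, so even a size that supports no lipidation could look productive. A blank without ATP would lose both species. I need a partner reaction without ATG3 for every size, since that keeps only the soluble one.

Before any detergent goes in, I'll spin everything at 68,000 rpm for 15 minutes in a TLA100.1. I'll draw off all the supernatant, make both fractions up to the same volume in sample buffer and load equal amounts by volume. My yield is 100 × fast pellet band / total LC3B across the two lanes, less the partner's percentage.

Small vesicles sediment less readily, and any left behind would lower the yield and mimic a size effect. I'll follow recovery with a trace of fluorescent lipid and try longer spins or flotation if it is poor. Then I'll plot the corrected yields against diameter.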